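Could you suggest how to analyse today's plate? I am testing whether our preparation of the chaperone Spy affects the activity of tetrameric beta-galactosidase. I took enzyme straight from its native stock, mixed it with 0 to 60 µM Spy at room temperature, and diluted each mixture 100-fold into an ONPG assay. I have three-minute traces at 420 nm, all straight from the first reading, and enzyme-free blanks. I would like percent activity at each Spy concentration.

Use ordinary initial rates. They become misleading when an oligomeric enzyme is refolded with a reversibly binding chaperone. In that setting, nearly folded subunits enter the cuvette still bound, and rebinding delays their assembly, so early slopes miss recoverable activity. Your enzyme came straight from its native stock. It entered the assay already assembled, which agrees with your straight traces.

1. Fit a line over the same early interval in every well, such as the first two minutes.
2. Subtract the slope of the matching blank.
3. Calculate activity (%) = 100 × corrected slope with Spy/corrected slope without Spy, using equal amounts of enzyme.
4. Plot that percentage against Spy concentration, showing the spread of any replicates.

Three minutes of data are enough, because there is no delayed assembly to wait for. If activity changes along the series, check that every well received the same amount of Spy storage buffer before attributing the change to the protein preparation.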